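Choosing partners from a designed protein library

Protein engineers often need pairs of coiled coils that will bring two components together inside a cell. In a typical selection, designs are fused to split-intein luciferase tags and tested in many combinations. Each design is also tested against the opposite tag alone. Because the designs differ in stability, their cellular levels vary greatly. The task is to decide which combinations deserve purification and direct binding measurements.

A combination should be judged against the light that equally expressed non-binders would produce. It is tempting to treat this background as proportional to B × P, the product of the two tag-only signals. When the actual dependence is shallower, however, dividing by that product rewards unstable designs and penalizes stable ones.

The dependence must therefore be measured. Include several dozen pairings of designs with unrelated proteins in the same experiment, distributed over the library's range of B × P. Using only their signals, S, fit

log₁₀ S = α + β·log₁₀(B × P).

A candidate's score is its vertical distance above this line, so a score of 0.3 indicates about twice the expected background. Accepting scores above the negatives' 95th percentile admits roughly one non-binder in twenty.

Coefficients should never be borrowed from another screen. Experience across protein classes is limited, so confirm that independent negatives give a flat band of scores and that known binders rise above it. A design that scores poorly may still bind when its tag is moved to the other end.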